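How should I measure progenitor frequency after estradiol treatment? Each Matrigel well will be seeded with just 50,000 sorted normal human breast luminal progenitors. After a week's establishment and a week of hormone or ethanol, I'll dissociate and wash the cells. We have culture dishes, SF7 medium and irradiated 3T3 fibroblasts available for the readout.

Best answer: Support given to controls can hide an effect by imitating the treatment, much as a sham eye suture can itself raise pressure in rat glaucoma models. Fibroblasts can raise progenitor frequency in Matrigel, probably masking estradiol. But that requires their presence in the gels, and yours contain only progenitors. Feeders added afterwards cannot alter what happened there.

So run standard colony assays on the 3T3 feeders, identically for every arm, and divide colonies by epithelial cells plated. Labs' hormone responses vary, so check yours as usual with PGR, GREB1, H19 and ESR1 at 24 hours, and possibly day seven. PGR typically rises, but flat PGR and TFF1 alone shouldn't condemn a culture.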